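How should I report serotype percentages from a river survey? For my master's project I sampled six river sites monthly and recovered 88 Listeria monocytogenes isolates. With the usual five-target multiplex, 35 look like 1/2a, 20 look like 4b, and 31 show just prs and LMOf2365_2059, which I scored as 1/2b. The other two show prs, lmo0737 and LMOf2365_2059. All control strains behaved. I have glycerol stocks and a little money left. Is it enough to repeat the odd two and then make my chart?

Spend most of that money on the 31 ordinary-looking isolates, because they could change your chart the most.

The key says their pattern means 1/2b, 3b or 7, but two other groups found in surface water produce it. One is sequence type (ST) 782, a 4b clone without LMOf2365_1900. The other consists of 1/2a strains that lost lmo0737 and picked up LMOf2365_2059. Either would raise your 1/2b percentage at the expense of another serotype. Controls and singleplex repeats cannot reveal this, since the reaction is working correctly.

Here is what I would do.

1. Keep the bands in one column and the final serotype, with its evidence, in another. Mark all 31 as provisional.
2. Restreak the odd two from single colonies. Their profile does occur in pure cultures, and characterized examples have been 1/2a. Check for LMOf2365_1900, since that extra band would indicate the 4b variant IVb-v1.
3. Sequence all 33 and use core-genome multilocus sequence typing (MLST) to cluster them with references of known serotype. Skip the automatic PCR-serogroup result. Expect 1/2a in lineage II and true 1/2b in lineage I, but identify the clone too, because ST782 is also lineage I.
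4. If serology is easier to obtain, request complete O and H panels on live cultures instead. O typing distinguishes 4b from 1/2b, while H typing distinguishes 1/2a from 1/2b.
5. If you can afford neither, screen with seven-locus MLST or extra lineage-specific and 4b-specific PCR targets, bearing in mind that those markers can move too.
6. Let serology or core-genome placement overrule the bands. For sequenced conflicts, examine the genes flanking the missing marker to rule out an assembly gap.

Chart unverified members of the 31 as "PCR profile IIb, serotype unconfirmed." Nobody knows how common these exceptions are in nature, so also report your own rate, which is the number reassigned divided by the number of 1/2b-profile isolates you independently checked.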